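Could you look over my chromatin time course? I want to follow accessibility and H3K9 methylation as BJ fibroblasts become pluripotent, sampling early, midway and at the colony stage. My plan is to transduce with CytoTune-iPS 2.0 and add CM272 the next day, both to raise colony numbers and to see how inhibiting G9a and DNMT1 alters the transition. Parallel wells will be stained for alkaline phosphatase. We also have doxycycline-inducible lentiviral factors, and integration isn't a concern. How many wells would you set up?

Move the experiment to your inducible lentivirus before deciding on well numbers. In BJ fibroblasts, CM272 added after Sendai transduction leaves no iPSC colonies. Your treated arm would have no final sample, and its earlier samples would describe cultures that never produce iPSCs. Scaling up cannot fix that. With inducible lentivirus, the same drug roughly triples colony yield, so you can study its effect on a transition that succeeds.

Here is how I would run it.

1. Transduce the fibroblasts with the inducible factors, keeping them off doxycycline for now.

2. Divide the transduced cells into a CM272 arm and a vehicle arm. Using one vector for both keeps differences in delivery out of your chromatin comparison.

3. Treat with 200 nM CM272, or matching vehicle, for the 48 hours before induction. Collect a baseline sample from each arm at the end of treatment.

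4. Change the medium and add doxycycline to both arms. Count your time points from this day, and harvest the early, middle and colony-stage samples in parallel.

5. Around day 30, count alkaline phosphatase-positive colonies in the wells reserved for staining. This ties each chromatin profile to a reprogramming outcome.

6. Size the experiment from the cell input your assays require, multiplied across time points and replicates. Let the vehicle arm set the number of late wells, since it will have fewer colonies.

Should you later need cells without integrated vector, CM272 also helps with episomal plasmids. Add it after transfection, beginning with the lentiviral dose and duration and adjusting from there. I would not try to save the present design by treating first and washing out before Sendai, because that schedule is not established as safe.

Keep the CytoTune kit for runs without CM272, and do this time course with lentivirus.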